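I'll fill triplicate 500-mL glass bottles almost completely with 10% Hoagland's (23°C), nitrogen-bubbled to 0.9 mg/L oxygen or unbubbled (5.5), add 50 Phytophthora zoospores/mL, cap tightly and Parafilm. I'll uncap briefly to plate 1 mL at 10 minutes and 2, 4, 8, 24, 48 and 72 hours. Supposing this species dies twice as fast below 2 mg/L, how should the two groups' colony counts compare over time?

Let's start with what constant oxygen would give us. If the death rate doubles, the treated surviving fraction is the square of the control fraction. From a nominal 50 colonies, we would see about 12 when controls reach 25, and 2 when controls reach 10.

But do we stay below 2 mg/L? Raising half a litre from 0.9 to 2 takes only 0.55 mg of oxygen, and air holds about 0.28 mg per mL. Our whole margin is the oxygen in 2 mL of air. Little dissolves during a brief opening, but each opening refreshes the headspace, which then feeds the liquid for hours. Each sample also enlarges that space by 1 mL, and Parafilm cannot help with air already inside.

If we assume a 5 to 10 mL headspace, one filling of air would bring the liquid to roughly 3 to 4 mg/L at equilibrium, and we refresh it four times in the first eight hours. Transfer through a still surface is slow, so we might roughly expect to cross 2 mg/L within a day or two, or within hours if we invert to resuspend the spores. So few zoospores respire far too little to offset this. We needn't return all the way to control oxygen to lose the effect.

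We should therefore expect similar counts at 10 minutes, followed by a faster decline in treated bottles only until they cross the threshold. After that, the curves should run roughly parallel on a log scale, with treated counts remaining lower by whatever ratio had developed. That gap could be small, and the late samples will understate the effect of sustained low oxygen. To see the doubled rate throughout, we should use separate bottles for each time point, filled without headspace and opened once, measuring oxygen as we sample.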